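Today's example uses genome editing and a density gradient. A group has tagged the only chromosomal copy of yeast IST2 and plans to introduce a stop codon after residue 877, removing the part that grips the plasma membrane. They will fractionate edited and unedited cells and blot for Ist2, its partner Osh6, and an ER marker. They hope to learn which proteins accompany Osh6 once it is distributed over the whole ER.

Ask yourselves what a band in a dense fraction would mean. It could be membrane-bound protein, but it could also be clumps. Ist2 has a long disordered tail, and when its far end is unattached, the tagged protein tends to mislocalize and looks aggregated. Give it another plasma membrane anchor and it recovers. Apparently the tail needs holding at both ends, and native expression does not guarantee protection.

Of course, that replacement anchor takes Osh6 straight back to contact sites. To move it elsewhere, I would fuse just Ist2 residues 704–761 to a reliable ER resident, facing the cytosol and spaced a few dozen residues from the membrane. That is an untested idea, so make several versions in cells lacking Ist2.

Before anyone pours a gradient, use the microscope. Compare with full-length protein and an ER marker, look for a nuclear ring, and redesign anything persistently faint or punctate. Then verify recruitment against a binding-site mutant, and test lipid transport separately. Labs disagree here, and the aggregation rests on imaging alone, so examine the edited strain yourselves too.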